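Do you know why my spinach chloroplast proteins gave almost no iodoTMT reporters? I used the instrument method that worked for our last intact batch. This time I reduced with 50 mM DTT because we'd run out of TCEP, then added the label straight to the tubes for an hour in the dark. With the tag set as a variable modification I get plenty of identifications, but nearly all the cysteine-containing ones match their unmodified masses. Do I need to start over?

The DTT almost certainly consumed your label. At 50 mM it supplies 100 mM thiol, swamping the few millimolar iodoTMT in a typical reaction, whereas TCEP has no thiols. You probably don't need to start over, since the unmodified masses show that the cysteines are still available. If you have protein left:

1. Remove the DTT and spent label with a desalting column or methanol/chloroform precipitation, which also clears pigments.
2. Bring the protein to about 1 mg/mL in your usual denaturing buffer at pH 8.
3. Reduce again with 5 mM TCEP. If you still have none, use 5 to 10 mM DTT and desalt thoroughly just before labeling.
4. Add fresh iodoTMT, typically 0.2 mg per 100 µg of protein, for an hour at 37 °C in the dark.
5. Quench with 20 mM DTT for 15 minutes, then pool and clean up.

Try one aliquot first with the same instrument method, looking for about 329 Da added per cysteine with the sixplex reagent and the return of the reporters.

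The exception is if you have already pooled everything. Untagged proteins can't be traced to their original samples, so you would need unpooled reserves or a fresh extraction, though the failed pool would still make good test material.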